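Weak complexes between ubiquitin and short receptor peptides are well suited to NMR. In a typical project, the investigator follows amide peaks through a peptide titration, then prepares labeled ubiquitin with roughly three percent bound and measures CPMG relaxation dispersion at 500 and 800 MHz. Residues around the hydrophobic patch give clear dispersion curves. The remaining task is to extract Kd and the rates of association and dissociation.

It is tempting to assign both states one R2, since a peptide adds little mass. Yet interconversion between bound conformations can make the complex relax much faster. An equal-R2 model accommodates this by reducing the bound fraction, pB. It still fits well and recovers |Δω|, but Kd may be an order of magnitude too large. The warning sign is interface peaks that remain weaker near saturation than residual free-bound exchange can explain.

The remedy is to supply the population independently. Using the titration Kd and total protein and peptide concentrations P and L, define S = P + L + Kd and hold pB at [S − √(S² − 4PL)]/(2P). Fit the Bloch-McConnell equations to both fields, varying one kex, each residue's |Δω|, and both states' R2 per residue and field. Then koff = (1 − pB)kex and kon = koff/Kd. Propagate the input uncertainties by refitting.

Evidence on how widely this occurs is limited, so run both models and report both off-rates. Sharp bound peaks and a conventional Kd matching the titration justify equal R2 values.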